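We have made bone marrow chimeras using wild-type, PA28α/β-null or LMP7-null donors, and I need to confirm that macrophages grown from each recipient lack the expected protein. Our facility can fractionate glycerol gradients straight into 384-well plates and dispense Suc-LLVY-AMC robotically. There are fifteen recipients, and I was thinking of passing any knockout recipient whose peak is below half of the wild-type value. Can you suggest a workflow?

Verify each recipient by Western blotting its macrophages for both PA28β and LMP7, and drop the halfway rule. It could reject perfectly good chimeras. PA28-null cells can give an almost full peak, while LMP7-null material is variously described as less, equally or more active, and the discrepancy is unexplained.

With the literature so mixed, test your own setup by sending replicate cultures of all three donor genotypes through the robot first. Use activity as supporting evidence only where they separate reproducibly, and pass recipients whose bands match their donor's.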